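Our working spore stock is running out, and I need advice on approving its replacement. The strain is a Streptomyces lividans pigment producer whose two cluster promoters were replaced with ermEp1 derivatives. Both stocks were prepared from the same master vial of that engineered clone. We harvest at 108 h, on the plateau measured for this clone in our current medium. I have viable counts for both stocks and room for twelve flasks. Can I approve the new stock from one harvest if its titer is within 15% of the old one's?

Yes, a comparison at 108 h is the right test. You would need fresh production curves if you were comparing native promoters with replacements, or one replacement pair with another. Such changes can delay production and extend it by days, making one strain's best harvest unfair to the other. Your stocks are the same clone with the same promoters, and the harvest was set using that clone in this medium. You can follow an ordinary stock qualification.

1. Write down the acceptance rule first. The ratio of new to old titer should lie between 0.85 and 1.15, with its 90% confidence interval wholly inside that range.

2. Streak both stocks to check purity and colony appearance. Use the viable counts to give every seed culture the same number of living spores.

3. Start six independent seed cultures per stock, preferably from separate vials, and inoculate one production flask from each. Use one batch of medium and equal fill volumes, and randomize the shaker positions.

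4. Harvest all twelve flasks at 108 h. Record dry biomass, extract equal volumes and measure the pigment against a standard curve, running the samples in random order. Check that the chromatograms show the usual product profile.

5. Take the natural logarithm of each titer. Calculate the difference in means, new minus old, and its 90% confidence interval, counting each flask once. Exponentiate the difference and both limits to obtain the ratio and its interval.

6. Approve the stock if it meets the rule and its purity and growth are normal. An interval that crosses a limit is inconclusive and calls for a repeat with more cultures. If it lies wholly outside the range, check the counts and prepare another stock from the master.

Keep a few old vials as references until the new stock is in routine use.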